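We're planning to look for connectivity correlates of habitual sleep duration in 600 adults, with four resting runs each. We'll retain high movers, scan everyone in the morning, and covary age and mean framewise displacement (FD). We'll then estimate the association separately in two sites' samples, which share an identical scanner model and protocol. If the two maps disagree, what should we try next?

Best answer: Most people would blame acquisition differences, but your shared hardware and protocol make those a poor first suspect.

Look instead at where a whole time course has been collapsed into an average. Whatever the average misses stays in the data, and if that remainder relates to the predictor differently in two samples, identically adjusted analyses can disagree.

Short sleepers at one site might nod and jerk, while those at the other drift slowly, all at similar mean FD. Either map could be inflated or weakened, and you might abandon a real association. Sampling noise could also explain the disagreement, so treat this as something to check.

Mean FD leaves out reproducible differences in how spiky, how rapid and how persistent movement is. Extract distributional, wavelet and Hurst features from each trace, average over the four runs, standardize, and run principal component analysis. Confirm that the loadings agree across split halves, and test sleep duration against the components and features at each site.

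Refit with about five components. Use partial least squares with permutations to ask whether the features still predict residual connectivity, adding components until they stop. Then compare the maps again, showing the original and fuller adjustments together.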